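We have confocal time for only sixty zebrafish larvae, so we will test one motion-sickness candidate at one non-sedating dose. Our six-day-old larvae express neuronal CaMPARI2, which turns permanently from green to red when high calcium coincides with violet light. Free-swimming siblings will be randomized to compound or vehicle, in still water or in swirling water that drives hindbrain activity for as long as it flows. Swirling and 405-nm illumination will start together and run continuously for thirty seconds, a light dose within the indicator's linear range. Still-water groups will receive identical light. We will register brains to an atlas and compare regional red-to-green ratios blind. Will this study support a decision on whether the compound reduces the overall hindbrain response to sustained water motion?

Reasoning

CaMPARI2 accumulates red signal for as long as high calcium and violet light coincide, so each larva yields one total for the thirty seconds. Could that total miss the response? If neurons fired only at the onset and then adapted, most of the exposure would record background and dilute any drug effect. Here, though, the swirling drives hindbrain activity for as long as it flows, and the light covers the same period. The total loses the timing, but the question concerns the overall response, which is what it captures.

Might conversion run toward a ceiling as the green protein is used up? That would compress differences between compound and vehicle, but the dose lies within the linear range. Once the light goes off, conversion stops, so activity during later handling cannot add to the record.

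What about the larvae reacting to the violet light itself? They can see it, and it may provoke swimming and hindbrain activity, which the compound could alter. The still-water groups receive identical light with and without compound, however. Comparing the increase from still to swirling water under each treatment accounts for that background, along with any shift in resting calcium. Swirled larvae also keep changing position and orientation in the beam, but this tends to average out over thirty seconds and applies to both swirled groups. A non-sedating dose gives me little reason to expect their exposure to differ.

Are sixty animals enough? Four groups of fifteen give a standard error for that comparison of about half the standard deviation between larvae. A subtle effect could be missed, but a pronounced reduction should show, which is reasonable for testing one candidate. Ratios limit variation from expression level, and blind atlas comparison keeps the regions consistent.

I am fairly confident that this design supports a decision on whether this dose reduces the overall hindbrain response to sustained motion. Go ahead as planned.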